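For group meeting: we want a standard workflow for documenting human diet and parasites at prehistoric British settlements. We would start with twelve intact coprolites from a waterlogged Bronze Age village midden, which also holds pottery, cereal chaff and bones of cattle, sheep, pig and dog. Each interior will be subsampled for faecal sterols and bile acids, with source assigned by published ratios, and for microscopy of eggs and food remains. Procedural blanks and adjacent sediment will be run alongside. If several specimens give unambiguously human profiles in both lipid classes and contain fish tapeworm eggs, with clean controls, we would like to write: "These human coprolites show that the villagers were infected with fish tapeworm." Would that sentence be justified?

Your sentence needs the eggs to reflect infection and the droppings to be human. Clean blanks and sediment, together with interior sampling, make contamination unlikely. Eating infected fish would not itself supply eggs either, because fish carry larvae, and eggs come from adult worms in the final host.

As for that host, sterols and bile acids together separate humans well from cattle, sheep and pigs. Dogs are harder, and they were present, could have eaten raw fish scraps, and readily carry fish tapeworm. Their faecal bile acids overlap with ours, so the distinction rests largely on their producing little coprostanol.

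However, dogs also eat human faeces, which a village midden could supply in plenty. A person excretes several hundred milligrams of coprostanol a day, and it is poorly absorbed. A dog's own daily sterol output is plausibly tens to a few hundred milligrams. One scavenged stool could therefore dominate the sterols in its droppings, while adding human bile acids too. Both lipid classes could then read as human for the same reason, with every control clean. Finding several such specimens would not resolve this, since scavenging is habitual and bone-rich dog droppings tend to survive intact.

Eggs in such a specimen might have come from the swallowed stool, but they could equally have come from the dog's own worm. Your result could thus arise without any infected villager.

So the sentence would not be justified on those data alone. I would add host DNA analysis of the egg-positive interiors, and make the claim where authentically ancient human DNA predominates without a substantial dog contribution. Until then, write: "Fish tapeworm eggs occur in coprolites with human-type lipid profiles, indicating infection at the settlement in people, dogs or both."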